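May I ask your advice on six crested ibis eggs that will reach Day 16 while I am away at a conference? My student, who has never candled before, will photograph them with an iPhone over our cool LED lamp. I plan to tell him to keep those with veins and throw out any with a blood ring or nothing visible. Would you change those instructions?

Sorting by veins and rings overlooks a strong sign in ibis photographs, namely how sharply the air cell is outlined at the blunt end. That outline forms during Days 7–12, so at Day 16 a crisp one argues for life and a smudged one for death or infertility. Leave him reference images, and have him assess it together with veins and the narrow-end shadow, where even darkness and a clear border are favorable. Tell him to photograph both ends daily and keep all six incubating, then recandle his suspects yourself before discarding any.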